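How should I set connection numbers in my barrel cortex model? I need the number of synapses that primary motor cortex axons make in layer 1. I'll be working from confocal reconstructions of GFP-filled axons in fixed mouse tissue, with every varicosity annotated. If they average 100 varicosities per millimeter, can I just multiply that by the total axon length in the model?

That would include swellings without synapses and omit synapses between swellings. Use 100 × p / s per millimeter, where p is the synaptic fraction of varicosities and s is the fraction of presynaptic sites detected. For your preparation, start with p = 0.63, though only one animal supports it. This leaves s unknown, and filtering by size won't guarantee synapses. Findings vary among labs, so check both fractions with matched electron microscopy if you can. Otherwise, state the raw density and run your model across wide ranges of both.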